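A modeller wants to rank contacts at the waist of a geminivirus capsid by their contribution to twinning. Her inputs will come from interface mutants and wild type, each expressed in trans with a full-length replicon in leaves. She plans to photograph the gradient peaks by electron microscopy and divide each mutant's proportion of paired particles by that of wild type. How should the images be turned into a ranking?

Let N particles include G geminates and D doubles, which are adjacent isometric shells. Counting pairs measures (G + D)/N, whereas the ranking needs G/N. In this expression system, wild type makes many doubles, and interface mutants can give large D with undetectable G. That is known in Ageratum yellow vein virus, so other mutants' pairs could be either form. Density mainly reflects composition and cannot supply G. Junction shape can: on coded negative-stain images of identically prepared samples, count towards G only pairs with a straight, full-width dividing line. Rank contacts by mutant G/N divided by wild-type G/N, lowest first.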